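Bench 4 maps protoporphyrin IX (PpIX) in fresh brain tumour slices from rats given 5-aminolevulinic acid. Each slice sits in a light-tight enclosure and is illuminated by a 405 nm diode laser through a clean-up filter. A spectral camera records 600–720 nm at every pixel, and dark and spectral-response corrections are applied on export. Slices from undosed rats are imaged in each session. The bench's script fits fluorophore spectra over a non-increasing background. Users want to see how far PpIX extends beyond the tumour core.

Use the existing script with its non-increasing background. That constraint causes trouble when blue excitation is filtered from a white lamp, because leaked red light reflects off tissue and can make the background rise. This bench uses a filtered laser in the dark, so the expected background is tissue autofluorescence, which falls across this window.

1. Look at the undosed slices first. A falling background with no systematic fit residuals confirms that the usual model suits the session.
2. Fit each pixel with PpIX and photoproduct spectra over the usual background. Keep the fluorophore amplitudes nonnegative, since emission can only add light.
3. Calculate the 99.99% confidence half-width h of the PpIX amplitude a from the fit covariance. Display the pixel with opacity max(0, 1 − h/a), or zero when a is zero. Blood changes the detection limit, so a single concentration cutoff would mislead.
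4. Trace the extent of detectable PpIX from this map. Compare it with histology before calling it a tumour boundary, because the fit only establishes fluorescence.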